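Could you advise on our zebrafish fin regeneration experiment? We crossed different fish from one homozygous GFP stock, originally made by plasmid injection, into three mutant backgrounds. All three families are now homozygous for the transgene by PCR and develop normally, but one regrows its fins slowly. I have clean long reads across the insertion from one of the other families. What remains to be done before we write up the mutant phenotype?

Most people would reuse that sequence for all three families. However, your stock could contain versions with and without a large rearrangement beside the transgene, indistinguishable by your PCR or in uninjured fish. Each family could have inherited a different one.

Get long reads from the tested generation of every family and assemble them separately. Plot depth relative to the genome median for several hundred kilobases either side. About 1.5 suggests a heterozygous duplication, and 2 a homozygous one. If the families differ, cross them and test whether slow regrowth follows the variant or your mutation.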